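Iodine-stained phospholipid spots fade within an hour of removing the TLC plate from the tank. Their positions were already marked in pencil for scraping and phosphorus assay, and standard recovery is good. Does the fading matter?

No, the fading doesn't matter. Iodine binds to lipids mostly reversibly and evaporates once the plate leaves the tank, while the phospholipid stays where it ran. Letting the colour disappear before scraping is normal practice, and with your pencil outlines and good standard recovery you can carry on as planned.

1. Let any remaining iodine clear in the fume hood. If you can't scrape that day, cover the plate to keep dust off, as the phosphorus will keep.
2. Scrape slightly beyond each outline where spacing allows, since the edge of a spot stains weakly. A light mist of water stops the silica from scattering.
3. Take a similar area from an empty lane as your silica blank.
4. After digestion and colour development, spin down the silica before reading, because suspended particles raise the absorbance.

Iodine stains saturated lipids such as dipalmitoyl phosphatidylcholine relatively poorly, so use the standard lane to locate any spot that was faint from the start. If you want to recheck an outline, a few minutes back in the tank will restore it.

You would only need a different stain if you later wanted fatty acid analysis from the spots, because iodine can react with double bonds. Primuline viewed under UV light suits that job.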